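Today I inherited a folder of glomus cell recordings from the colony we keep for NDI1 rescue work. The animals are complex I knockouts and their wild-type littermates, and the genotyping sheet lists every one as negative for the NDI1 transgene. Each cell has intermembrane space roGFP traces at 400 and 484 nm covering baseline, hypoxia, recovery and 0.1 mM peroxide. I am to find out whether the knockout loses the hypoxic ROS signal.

I should analyze the intermembrane traces as they stand and compare the two genotypes directly. I would want matrix recordings if any of these cells expressed NDI1. That enzyme faces the matrix and can change the hypoxic fall in ROS there into a rise, even alongside intact complex I, while the intermembrane response looks ordinary. But none of these mice inherited it. This is simply a question of losing the native signal, and the probe sits where that signal appears.

For each cell I will subtract background, form R = F400/F484, and calculate ΔR = R(hypoxia) − R(baseline), using a window that ends before reoxygenation. I will check that any response reverses and that peroxide oxidizes the probe, so that I do not mistake a failed sensor for a silent cell. Then I will summarize by mouse and compare the groups.

If wild type gives a positive ΔR and the knockouts barely move, I can report that the intermembrane response depends on complex I.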